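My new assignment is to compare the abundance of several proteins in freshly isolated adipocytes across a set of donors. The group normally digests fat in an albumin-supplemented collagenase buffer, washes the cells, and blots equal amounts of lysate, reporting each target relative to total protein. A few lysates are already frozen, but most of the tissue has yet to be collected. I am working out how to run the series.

An adipocyte is mostly lipid, with so little protein that a trace of isolation buffer can rival its contents. I cannot count on washing to get rid of that albumin. If it supplied a quarter of the measured protein, my 10 µg lane would hold only 7.5 µg from cells, and the membrane stain would not correct the shortfall. Albumin can also produce a convincing antibody band around 60–65 kDa.

For the new tissue, then, I will keep BSA out from the very start. I will digest in 0.05% collagenase I at 37°C for 45–60 minutes, filter, wash three times without albumin, and lyse at once. The assurance that this costs no cells is tentative, so I will divide an early specimen between the two recipes and check recovery and residual BSA. Anyone wanting these cells for culture would need further validation.

For the frozen lysates, I will validate actin as a reference and analyze them separately. That only addresses loading, so I must still distrust any band that rises and falls with albumin.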